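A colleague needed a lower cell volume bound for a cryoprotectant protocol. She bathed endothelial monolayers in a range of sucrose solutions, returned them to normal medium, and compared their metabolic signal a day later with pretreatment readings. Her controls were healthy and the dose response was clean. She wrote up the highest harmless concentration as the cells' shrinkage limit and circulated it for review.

Sugar alone is the usual first choice, since salt seems likely to add injury of its own. Yet adherent endothelium can survive NaCl better than sucrose of equal nominal osmolality. Her bound may therefore be stricter than shrinkage requires, and even a clean curve cannot show that. The effect has not appeared consistently across laboratories, so anyone setting such a bound should look for it directly.

The essential revision is to repeat the work with a matched NaCl series beside the sucrose. Both should share a buffer and rise from 500 to 4000 mOsm/kg in eight levels. Osmometry matters because concentrated sucrose exceeds its ideal osmolality, which could itself create a gap.

After 15 minutes of exposure and 24 hours of recovery, she should scale each final-to-initial signal ratio to identically rinsed isotonic controls. Matching responses would support her interpretation, whereas differing ones call for checking solutions and cell loss. She should report an osmolality that both series tolerate, divide isotonic osmolality by it for the active volume fraction, and confirm that in the actual protocol.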